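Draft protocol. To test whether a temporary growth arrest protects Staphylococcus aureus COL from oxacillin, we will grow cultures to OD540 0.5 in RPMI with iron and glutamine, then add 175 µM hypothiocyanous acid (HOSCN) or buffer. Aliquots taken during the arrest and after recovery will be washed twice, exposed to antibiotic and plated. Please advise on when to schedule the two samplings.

Comments. Leftover oxidant might be expected to attack the antibiotic, but the washes deal with that.

The timetable, however, assumes that a stated concentration will produce a particular physiological state. Potency depends on the whole culture, since the medium can influence both the compound and its target, and even a favourable-looking recipe guarantees nothing. If these cells keep dividing, both samples will contain growing bacteria, and you could wrongly report that arrest gives no protection.

Expect them to keep dividing. Despite its low thiol content, supplemented RPMI lets COL grow almost undisturbed at 250 µM. In LB, for reasons not established, about 135 µM gives a one-hour pause and 250 µM a two-hour pause. Secure the arrest before setting the clock:

1. Switch to LB, and split three independent cultures at OD540 0.5.
2. Add fresh HOSCN at 0, 95, 135, 175 and 250 µM, equalising volumes with buffer, and track OD for four hours.
3. If 175 µM gives the expected pause of one to two hours, take the arrested sample at 30 minutes, confirming that viable counts are no lower than before treatment.
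4. Take the recovered sample once the LB curve regains its normal growth rate, provisionally at two and a half hours.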